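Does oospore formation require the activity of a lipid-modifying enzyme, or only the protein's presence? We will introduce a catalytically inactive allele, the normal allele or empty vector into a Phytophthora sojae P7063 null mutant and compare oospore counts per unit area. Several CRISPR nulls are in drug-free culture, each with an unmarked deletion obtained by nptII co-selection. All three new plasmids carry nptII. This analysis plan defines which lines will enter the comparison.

The recipient must show no growth on 50 μg/ml G418 and no detectable nptII transcript. We will score growth against wild type and a resistant line, and control the RT-PCR with actin and that resistant line. A weakly resistant null would give many false positives, and an untransformed colony mistaken for an inactive-allele line would wrongly suggest that catalysis is required.

A genomic nptII band will not count against a candidate. In a P7063 Avr1b-1 knock-out lacking resistance and transcript, fresh nptII permits renewed G418 selection despite that band. Since this is not assured for our mutant, each protoplast batch will include a no-plasmid portion on G418, and we will accept batches that yield colonies only with plasmid. If no recipient meets this condition, we will adopt a second marker.

Both alleles will carry synonymous changes at the guide sites. Only purified, genotyped lines will be counted, with expression confirmed for each allele. Provided the normal allele rescues and empty vector does not, we will read rescue by the inactive protein as evidence that activity is dispensable, and failure at comparable protein levels as evidence that it is needed.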